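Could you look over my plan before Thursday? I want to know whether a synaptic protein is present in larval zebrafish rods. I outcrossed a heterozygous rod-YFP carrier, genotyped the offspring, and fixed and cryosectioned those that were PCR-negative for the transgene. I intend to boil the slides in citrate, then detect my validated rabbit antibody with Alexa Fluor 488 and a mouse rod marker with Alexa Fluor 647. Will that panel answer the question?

Yes, use that panel. Green rod signal becomes ambiguous when the tissue contains YFP, which can come through a citrate boil and pass for 488 staining. Reports on that are mixed, so anyone staining carriers should check unstained, treated sections. Your larvae did not inherit the transgene, so there is no reporter to survive and no quenching test to run.

1. Retrieve for 20 minutes at about 100°C in 10 mM sodium citrate, pH 6, and let the slides cool.
2. Block, apply both primaries, wash, and add the two secondaries with DAPI.
3. Take a neighbouring section through the same procedure without primaries. It will show autofluorescence and nonspecific secondary binding.
4. Image both slides with identical settings, collecting the channels sequentially.
5. Find the rods in far-red and examine the green signal within them.

If the rods are green in the full stain and at background in the control, you can report that they contain your protein. Moving it to another channel would not strengthen that conclusion.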